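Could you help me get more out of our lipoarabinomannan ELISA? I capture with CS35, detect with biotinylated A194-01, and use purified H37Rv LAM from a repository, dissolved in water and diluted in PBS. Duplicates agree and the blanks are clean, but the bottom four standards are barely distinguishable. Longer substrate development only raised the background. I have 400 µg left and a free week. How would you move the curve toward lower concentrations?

The usual approach is to adjust the antibodies while keeping LAM intact, since its lipid-driven aggregates should favor multivalent binding. The flaw is that a third or so of its arabinan termini carry succinate within the epitope. Extra antibody is unlikely to reach those sites. Mild base removes the esters without cutting the sugar chains, so I would spend the week on deacylation.

1. Divide some stock into a treatment portion and a native control.
2. Add one volume of 0.5 N NaOH to the first, giving 0.25 N, and hold it at 37 °C. Two hours is only a conventional choice, so withdraw aliquots at 30, 60 and 120 minutes.
3. Neutralize each with equimolar acid and desalt. Take the control through the same handling with premixed acid and base, then match everything by recovered carbohydrate.
4. Coat CS35 at 10 µg/mL and block with 1% BSA.
5. Make twofold PBS dilutions from about 12.5 ng/mL, taking treated LAM three or four steps further. Extend any series missing a baseline or plateau.
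6. Incubate for 90 minutes at room temperature, then detect with biotinylated A194-01 at 250 ng/mL and streptavidin-HRP.
7. Fit the curves, divide native EC50 by treated EC50, and adopt the shortest treatment giving the full shift. Find each detection limit separately at the blank mean plus three standard deviations.

Expect saturation with roughly eight- to tenfold less LAM. If nothing moves, check recovery and, if you can spare material, look for loss of the succinate proton NMR signals near 2.4–2.6 ppm.

Please don't judge the product by coating it directly. Base also removes the anchor's fatty acids, so it will probably stick poorly and look ruined. CS35 capture avoids that penalty.

Unmasking is the likely explanation, though aggregate dispersal may help. The benefit is unproven with other antibody pairs, urine or serum, so repeat the paired curves if you switch.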